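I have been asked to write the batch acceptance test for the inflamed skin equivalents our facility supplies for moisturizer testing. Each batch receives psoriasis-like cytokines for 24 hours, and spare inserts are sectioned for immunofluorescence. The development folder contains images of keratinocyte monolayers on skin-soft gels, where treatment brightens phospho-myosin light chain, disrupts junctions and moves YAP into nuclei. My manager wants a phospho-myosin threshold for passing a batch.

Monolayer signal comes largely from matrix-anchored fibers, whereas sections include differentiated cells whose myosin sits at junctions that inflammation weakens. That may be why these cytokines can brighten monolayers, even on soft gels, yet dim epidermis within a day. Requiring an increase could make me reject good batches. Junction damage and nuclear YAP appear either way, so they cannot justify that requirement. With evidence this limited, I'll establish direction and threshold from background-subtracted treated/control ratios in independent tissue batches, staining both phospho-Ser19 and phospho-Thr18/Ser19 and confirming inflammation by IL-8 induction.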